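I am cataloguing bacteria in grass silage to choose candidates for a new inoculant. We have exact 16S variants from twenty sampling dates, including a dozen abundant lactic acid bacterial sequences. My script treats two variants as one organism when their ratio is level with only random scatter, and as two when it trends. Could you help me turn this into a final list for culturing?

Your script could err either way. Species responding to the same acidification can stay proportional, while copies sharing cells can trend as strains with different copy mixtures succeed one another.

Take all strongly correlated pairs, classify both members, and search them against whole genomes of those taxa and their relatives. List one target when a tightly tracking pair occurs exactly at separate loci in one genome. List two when each matches a different taxon and the other's genomes poorly. Leave other close pairs undecided until you have sequenced your own isolates.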